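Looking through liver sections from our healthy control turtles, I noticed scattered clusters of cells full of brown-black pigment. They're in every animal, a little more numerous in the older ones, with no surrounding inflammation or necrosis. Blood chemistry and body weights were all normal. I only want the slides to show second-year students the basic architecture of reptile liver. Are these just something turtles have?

Yes, these are almost certainly melanomacrophage centres, a normal feature of turtle liver and of many other reptiles, amphibians and fish. They are clusters of macrophages containing melanin, with varying amounts of haemosiderin and lipofuscin, and they clear debris and store iron from worn-out red cells. They tend to become larger and more numerous with age, just as you have noticed. With healthy animals and no inflammation or necrosis, there is nothing to investigate, and your slides are well suited to teaching.

Ordinary H&E is all you need. A section from a younger animal will give the clearest view of the hepatocytes, sinusoids, portal areas and central veins. Label one pigment cluster on the handout, since students may otherwise take it for a lesion or stain deposit. It also helps to tell them that the lobules are much less distinct than in the textbook pig liver, and that the oval nucleated cells in the sinusoids are normal red cells.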